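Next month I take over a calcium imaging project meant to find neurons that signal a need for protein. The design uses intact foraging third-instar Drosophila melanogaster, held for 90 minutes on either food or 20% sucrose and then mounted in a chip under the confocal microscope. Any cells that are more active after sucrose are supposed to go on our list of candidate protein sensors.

The key addition is a group that gets water back while still lacking protein. I will divide each sucrose batch between water and fresh 20% sucrose for 15 minutes, then image both alongside fed larvae, keeping transfers, brief rinses and mounting identical.

My reason is that this diet also makes larvae drink about twice as much, so an active cell could be reporting either need. Water is known to bring their unstimulated crawling back to about normal, probably by relieving thirst. That does not tell me that neural activity will recover, so I have to check each cell type and cannot treat the water step as a guaranteed reset. Siblings will go into separate 15-minute dye assays for drinking and yeast intake.

A signal that returns to baseline only on water would point toward water balance or sugar load. One that fades in both halves would point toward handling or time. Persistence in both would still fall short of proving protein sensing.

I will take the persistent cells on to a protein rescue before listing them as candidates.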